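An immunologist would expect equal attractant inside and outside a collagen droplet to leave cells directionless. They can nevertheless head outward, possibly because the gel binds attractant and creates a slight gradient. Deduct that movement, and real migration looks weaker.

A microscopist would expect a tension sensor lacking one anchor to mark zero force. In tissue it can read higher than the complete sensor, perhaps through unintended attachments, so tension appears negative. Both baselines lean toward the effect being measured. Try this one.

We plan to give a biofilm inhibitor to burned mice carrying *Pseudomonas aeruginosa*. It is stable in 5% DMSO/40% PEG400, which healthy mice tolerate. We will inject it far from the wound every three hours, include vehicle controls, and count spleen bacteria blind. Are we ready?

Again, our zero is a manipulated condition, and anything it achieves is deducted from the treatment. The vehicle is our uniform droplet or our clipped sensor, and it could make a working drug look like a failure. Worse, it also treats the drug group, so a different subtraction won't save us.

We aren't ready. PEG400 halts this bacterium at 40%, and the mixture can cut organ counts and inflammation even from far away. Matched controls can't recover what it masks, and healthy mice can't reveal the problem. Seek inactivity first, then solubility. Try 10–20% aqueous sulfobutylether-β-cyclodextrin, check growth curves, and compare it with saline in infected mice. Start only if counts barely shift, and keep both controls.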